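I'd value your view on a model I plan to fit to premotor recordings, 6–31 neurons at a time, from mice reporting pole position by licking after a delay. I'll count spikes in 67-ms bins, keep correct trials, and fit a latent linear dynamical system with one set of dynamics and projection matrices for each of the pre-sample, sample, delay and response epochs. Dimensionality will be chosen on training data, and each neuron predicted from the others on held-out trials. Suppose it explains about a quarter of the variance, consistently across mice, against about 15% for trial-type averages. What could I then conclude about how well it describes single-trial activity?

Let's first ask what the comparison measures. Trial-type averages capture the time course that repeats across trials. Our model predicts a neuron from its neighbours on unseen trials, so its own counting noise cannot supply the prediction. Going from 15% to about 25% therefore means we capture shared trial-to-trial variation, equivalent to roughly 12% of the variance the averages leave behind.

Could switching only at task boundaries spoil the description? Internal transitions may occur at other times, but the boundaries mark real sensory and motor events, and the latent state can still evolve differently on every trial within an epoch. Missed transitions would have to be large and frequent to matter much. They would also lower held-out performance, so their cost is already included in our 25%. A more flexible model might improve on that figure without invalidating it.

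Should the unexplained three quarters worry us? In 67-ms bins, many neurons fire zero, one or two spikes, so much of the variance is probably counting noise that other neurons cannot predict. Having only 6–31 neurons further limits the estimate of the shared state. We should not treat 100% as the attainable ceiling.

We can conclude that the model gives a useful, reproducible description of shared single-trial activity on correct trials, clearly better than trial-type averages. That supports using a low-dimensional model with epoch-specific dynamics, although it does not establish that the circuit switches exactly at those boundaries or that all predictable variance has been captured.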